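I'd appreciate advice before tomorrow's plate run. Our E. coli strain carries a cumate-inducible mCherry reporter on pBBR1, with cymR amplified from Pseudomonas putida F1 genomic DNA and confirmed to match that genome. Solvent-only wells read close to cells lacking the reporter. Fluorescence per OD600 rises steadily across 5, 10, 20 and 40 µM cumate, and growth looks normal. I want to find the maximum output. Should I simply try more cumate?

Yes, extend the series. Extra leak and a cramped dose range are concerns on pBBR1 when CymR carries the evolved substitutions S110G and A171V. Your gene matches the native one, so Ser110 and Ala171 are already present and the repressor needs no editing.

Repeat your current doses and solvent control, adding 80, 120 and 200 µM with equal solvent throughout. Subtract the medium blank from both fluorescence and OD600, then divide the first by the second. Take the plateau as your maximum, going higher if the signal is still rising.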